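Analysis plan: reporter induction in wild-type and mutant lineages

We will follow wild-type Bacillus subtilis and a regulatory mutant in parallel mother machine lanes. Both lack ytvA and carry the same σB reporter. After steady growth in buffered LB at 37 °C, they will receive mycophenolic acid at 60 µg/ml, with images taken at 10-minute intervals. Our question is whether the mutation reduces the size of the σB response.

A comparison made in the first hour would find both strains near baseline and wrongly suggest that the mutation has no effect. Unlike the brief response to 40 µM CCCP, which is halfway up within about 20 minutes, this response takes around 190 minutes to get halfway and is sustained. Even at three hours, a delay could pass for reduced amplitude.

We will therefore compare plateaus. Time zero will be drug arrival, established with dye. Because the expected kinetics rest on a single setup, we will first record each strain for at least 10 hours and calculate F = (mean signal − baseline)/(maximum − baseline). The scoring window will be six consecutive frames after F has settled above 0.9 in both strains, provisionally between hours six and eight. If either mean is still rising, we will extend recording.

The outcome will be each lineage's window average minus its pretreatment average. DMSO and ΔrsbP lanes will test specificity. We will also report elongation and repeat the comparison without dying or crowded lineages.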